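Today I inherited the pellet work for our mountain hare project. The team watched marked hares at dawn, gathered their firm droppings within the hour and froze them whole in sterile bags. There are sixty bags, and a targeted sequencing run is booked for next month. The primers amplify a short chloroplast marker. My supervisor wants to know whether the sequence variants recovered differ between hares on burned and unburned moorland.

Does it matter that these were frozen dry? It could if I needed the hares' own SNP genotypes. Host cells coat the outside of a pellet, and shaving that layer after freezing can leave most loci unread. For that job I would pilot shaking fresh pellets in lysis buffer and freezing the wash.

Our primers amplify chloroplast DNA, however, so the template comes from the plants the hares ate. Those fragments run all through the pellet, and prompt freezing is a standard way to preserve them. The team has kept exactly the material I need.

I will therefore follow the ordinary diet workflow. I will remove adhering vegetation, homogenise the pellets from each bag and extract equal masses with a faecal kit that removes inhibitors. Samples from both habitats will be mixed across batches, with extraction blanks and replicate PCRs. After matching the sequences to local plants, I will compare burned and unburned ground, treating each hare as the unit of replication.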